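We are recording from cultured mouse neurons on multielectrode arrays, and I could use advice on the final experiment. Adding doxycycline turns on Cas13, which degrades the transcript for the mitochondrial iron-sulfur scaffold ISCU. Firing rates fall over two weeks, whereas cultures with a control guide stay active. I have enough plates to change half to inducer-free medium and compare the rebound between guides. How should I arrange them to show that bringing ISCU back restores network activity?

Give most of your wells to a comparison in which ISCU returns and doxycycline stays. The antibiotic interferes with mitochondrial translation, and neurons with poor iron-sulfur assembly may be unusually susceptible. Fresh medium could revive them just by ending that exposure. Because control-guide neurons would not share the susceptibility, a guide-specific rebound is expected whether the cause is ISCU or drug relief.

Start by recoding the ISCU cDNA across the guide's binding site, as you would to escape an shRNA, and confirm that it resists Cas13. Put it in an AAV that transduces your neurons. Use spare cultures to find a dose that yields close to the normal amount of protein, since an excess could cause damage of its own.

Next, induce the knockdown and wait for firing to decline. Pair wells by activity within each preparation, then randomly assign one to ISCU vector and the other to empty vector. Maintain the same doxycycline concentration and feeding schedule in both. Treat this contrast as your primary result.

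Use the remaining wells for washout, control-guide neurons on doxycycline, uninduced neurons, and healthy neurons given the vector as a toxicity check. Record long enough for expression and recovery to develop. From sister cultures, obtain ISCU levels, aconitase activity and neuron counts before treatment, early in recovery and at the last recording.

If the transgene restores firing in the presence of the drug, you have support for your claim. If firing returns only with washout, particularly before ISCU does, suspect a contribution from doxycycline. Rescue is not guaranteed, so look for weak transduction, overexpression and neurons that had already died before interpreting a negative result.

This vulnerability is inferred from limited animal work, and not every laboratory sees it. Test it on your arrays by lowering ISCU with a constitutive hairpin and recording with and without doxycycline.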